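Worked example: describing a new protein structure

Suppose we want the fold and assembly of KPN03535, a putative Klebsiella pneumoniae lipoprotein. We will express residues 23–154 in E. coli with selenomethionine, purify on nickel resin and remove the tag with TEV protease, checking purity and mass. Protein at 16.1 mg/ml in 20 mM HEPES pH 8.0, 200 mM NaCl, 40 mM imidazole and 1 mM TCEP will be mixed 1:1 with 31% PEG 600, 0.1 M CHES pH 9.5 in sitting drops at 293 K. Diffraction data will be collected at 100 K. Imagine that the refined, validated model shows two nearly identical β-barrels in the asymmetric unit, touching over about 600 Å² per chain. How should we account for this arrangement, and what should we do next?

The two barrels tell you what the crystal's asymmetric unit contains, which need not be the assembly present in solution. Your construct is roughly 15 kDa, so the stock is about 1 mM, and the concentration in the crystal is many times higher. With PEG driving association at high pH, even very weak contacts can become well ordered. Every crystal needs such contacts, and good refinement statistics cannot establish their biological relevance.

The interface size makes this a serious concern. About 600 Å² per chain is within the range of ordinary packing contacts, whereas stable homodimers commonly bury around 1,000 Å² or more. A small protein can dimerize through less, but you would want supporting features such as a conserved hydrophobic patch or a continuous intermolecular β-sheet. The similarity of the chains supports the fold without demonstrating a dimer.

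Your construct also lacks the presumed lipid anchor, and membrane tethering could favour an association too weak to see in solution. Nothing here points to that, so it only limits how far you can extend a solution result to the native protein.

I would report a β-barrel fold with two copies per asymmetric unit, most likely monomers meeting at a crystal contact, and leave the assembly provisional until measured. Examine all interfaces with PISA, including those generated by crystal symmetry, and check their conservation. Then run size-exclusion chromatography with multi-angle light scattering on the cleaved protein, near neutral pH in physiological salt, at several loading concentrations. A constant mass near 15 kDa would support a monomer, about 30 kDa a dimer, and a mass rising with concentration a reversible association. If it does associate, use analytical ultracentrifugation to measure the affinity and an interface mutation to test whether this contact is responsible.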